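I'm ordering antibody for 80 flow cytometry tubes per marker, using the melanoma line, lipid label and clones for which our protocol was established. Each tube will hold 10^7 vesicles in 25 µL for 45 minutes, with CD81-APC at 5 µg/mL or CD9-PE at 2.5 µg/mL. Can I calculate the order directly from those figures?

Your budget rests on a small staining reaction, and small reactions can leave a target underlabeled despite apparent antibody excess. That would mean ordering too little, but it only applies to a volume-sensitive marker. On these vesicles CD63 is one: for unknown reasons, its percentage can fall about fourfold between 100 and 25 µL, and doubling the antibody may not restore it. That is why volume and input are tested marker by marker.

You are staining CD81 and CD9, which give the same percentages in either volume with your materials. Keep 25 µL. At 125 ng and 62.5 ng per tube, order 10 µg of CD81 and 5 µg of CD9, plus your usual allowance for controls and pipetting.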